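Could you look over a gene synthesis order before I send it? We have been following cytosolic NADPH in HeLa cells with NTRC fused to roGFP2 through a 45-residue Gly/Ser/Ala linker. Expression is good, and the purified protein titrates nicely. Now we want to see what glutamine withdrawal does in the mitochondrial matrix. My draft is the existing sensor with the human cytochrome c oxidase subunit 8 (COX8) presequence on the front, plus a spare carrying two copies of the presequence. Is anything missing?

You are missing a version with a 30-residue linker, and it should be your main construct. Both of your drafts keep the 45-residue linker, with which this sensor can remain in the cytosol despite carrying a presequence. Your titrations and cytosolic images cannot warn you of that, because neither involves import. Going down to 30 allows mitochondrial accumulation with essentially no loss of NADPH response.

Here is the plan I would follow.

First, order a single COX8 presequence followed by NTRC with both catalytic domains, 30 residues of Gly/Ser/Ala, and roGFP2. Keep your single-presequence 45-residue draft as the comparison. The doubled presequence is an untested remedy, so buy it only as an extra. The same goes for a different linker composition.

Second, transfect each construct and image it with a mitochondrial marker. Fluorescence throughout the cytosol suggests failed targeting, while no fluorescence might also mean weak expression or breakdown. Add a protease protection assay if you must prove matrix localization.

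Third, confirm that the variant that localizes still senses. Test the purified dimer with NADPH, as the monomer will not respond, and perturb NADPH supply in your cells. Run an inactive control with an identical linker and all four NTRC active-site cysteines replaced by serines. Even that control responds to dithiothreitol and peroxide, so those reagents cannot establish NADPH sensing.

Finally, determine the fully reduced and fully oxidized 405/488 nm excitation ratios within the mitochondria. Include time-matched cells that keep their glutamine. The matrix signal can drift toward oxidation in nutrient-poor imaging buffer, which you could mistake for your effect.

Support for shortening is qualitative, comes from just two linkers in this sensor, and does not distinguish length from exact sequence. The mechanism is unknown. Imaging your pair side by side will show whether it holds in your cells.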